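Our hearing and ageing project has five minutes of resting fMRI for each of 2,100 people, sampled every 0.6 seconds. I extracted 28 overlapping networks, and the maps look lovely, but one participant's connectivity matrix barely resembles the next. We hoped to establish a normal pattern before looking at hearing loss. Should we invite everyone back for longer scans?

Try a larger model first. Your networks probably each squeeze several signals into one time course, creating spurious edges. Fit stochastic PROFUMO at 100 and 150 modes beside a 25-mode reference. It keeps broad networks and adds overlapping subcomponents, so even short scans should yield sparser, much more similar matrices.

Confirm that the added modes are neither empty nor artefactual. Classic PROFUMO can discard all but about 40, and switching versions may not be enough. Then compare participants' atanh-transformed partial correlations, using Tikhonov regularisation of 0.01. Recheck using time courses regressed without the group prior, which could inflate agreement.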